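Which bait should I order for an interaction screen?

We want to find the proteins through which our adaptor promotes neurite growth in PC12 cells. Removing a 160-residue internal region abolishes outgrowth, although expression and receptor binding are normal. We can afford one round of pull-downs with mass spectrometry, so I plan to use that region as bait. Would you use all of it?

People usually take the deleted region as bait, but its removal may have disabled an intact neighbor, even with expression and receptor binding preserved. You could end up fishing with the wrong piece.

Before ordering, scan the region and both flanks with contiguous 10- to 25-residue deletions, and see whether fragments without it drive outgrowth. Follow each hit with length-matched scrambled or unrelated replacements, scoring outgrowth and receptor binding separately. A replaceable stretch probably provides spacing for that activity. Choose the smallest active fragment containing the stretch whose sequence matters.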